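A sample that has not been stabilised goes on changing until it is measured.

When plant roots are tested with a chitin fragment that triggers their defences, their own enzymes chop it into weaker pieces within minutes. They experience less than the applied dose and appear less sensitive than they are.

Likewise, a fragile drug metabolite can disappear during lengthy plasma preparation, probably by becoming another expected metabolite. Its radioactive label is still recovered, so nothing looks amiss. In both cases the original form is overtaken by its products.

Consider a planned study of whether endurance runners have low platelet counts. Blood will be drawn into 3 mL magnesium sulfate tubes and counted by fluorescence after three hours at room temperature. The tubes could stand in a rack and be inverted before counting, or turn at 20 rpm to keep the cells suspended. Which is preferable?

Either choice leaves living cells together long enough to interact. Single platelets are the original form and clumps the product. Like the label, every platelet remains in the tube, but the count falls, and running could take the blame.

The parallels concern time, whereas here motion decides the outcome. Magnesium sulfate loses about 1% over three hours upright, but about a third when gently rotated. Citrate is no escape, since rotation roughly doubles its loss to 30%, while EDTA counts scarcely change. A mildly low result from either of the first two tubes after rotation would probably represent a normal runner. Choose the rack, and invert only at collection and immediately before analysis.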